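Why do such different measurements miss such large losses? I've been reading about the faint sounds that the ear's outer hair cells produce. In old mice these can remain almost youthful at pitches where many of the corresponding cells are dead. Nobody knows why, though the survivors may be enough.

Then there is US28, a receptor that signals without being stimulated. Cut its amount tenfold and about half the signal remains, probably because a little receptor nearly saturates the machinery downstream. In both cases, the output says little about how much of its source is left.

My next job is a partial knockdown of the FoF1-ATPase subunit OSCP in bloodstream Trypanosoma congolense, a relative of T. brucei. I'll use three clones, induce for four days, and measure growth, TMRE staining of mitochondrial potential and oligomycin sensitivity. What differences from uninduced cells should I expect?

Possibly very few. I too am reading outputs that a remnant could sustain, with ATPase in place of hair cells or receptor. In T. brucei, growth and TMRE can survive over 90% subunit loss, and oligomycin's EC50 only about halves. I suspect the same here, and could wrongly dismiss OSCP as unimportant.

My reading wouldn't have suggested the better probe. In T. brucei, blocking the enzyme's ATP supply with the ADP/ATP carrier inhibitor carboxyatractyloside can give shifts of tenfold or more, for reasons still unproven. That needs checking in this species. I'll verify complex loss by blue native blot, then pilot both drugs on induced, uninduced and parental cells, taking carboxyatractyloside up to millimolar levels. I'll keep whichever gives the larger EC50 shift relative to replicate scatter.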